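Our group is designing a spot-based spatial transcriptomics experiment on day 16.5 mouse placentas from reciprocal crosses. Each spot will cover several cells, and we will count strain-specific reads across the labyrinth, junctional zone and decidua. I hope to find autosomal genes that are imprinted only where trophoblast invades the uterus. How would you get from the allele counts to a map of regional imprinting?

Keep new maternally biased autosomal genes off the imprinting map until you can show that the biased transcripts are fetal. A spot at the invasion front can cover both trophoblast and the mother's cells, and her cells favour her alleles in both cross directions.

In bulk RNA-seq of late mouse placenta, some genes expressed by these neighbouring maternal cells retain strong bias after correction against bulk maternal tissue. Contamination is the probable cause, though some could be imprinted in trophoblast. Your spots can mix the same cells, so check for this before trusting a corrected map.

1. Pool spots by region within each placenta to obtain enough informative reads, and use placentas as replicates. Treat the X separately because paternal silencing is expected.
2. For each gene and region, calculate one strain's allele fraction when maternally inherited minus its fraction when paternally inherited.
3. As a first pass, subtract c × r. Estimate the regional maternal fraction c from genes expected to be expressed 1:1, and take r as the gene's genotype-matched maternal-to-fetal expression ratio. This is borrowed from bulk analysis, so see whether a separate set of biallelic genes returns to zero. Success there does not clear individual candidates.
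4. Compare the parental split of novel calls with that of validated autosomal genes, and look up each novel maternal gene in a stage-matched single-cell atlas. Balanced calls absent from maternal cells can go to ordinary validation. If they are almost all maternal or appear in maternal interface cells, leave them unresolved.
5. Avoid deciding by position. The imprinted genes Tfpi2 and Tnfrsf23 are expressed at the interface too.
6. For candidates that your conclusions depend on, try purified invasive trophoblast or embryo transfer to a genetically distinguishable host. Call a gene imprinted only if its fetal transcripts keep the bias.

Build the map from validated genes, and show the unresolved candidates in a separate panel labelled as maternal bias of undetermined source.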